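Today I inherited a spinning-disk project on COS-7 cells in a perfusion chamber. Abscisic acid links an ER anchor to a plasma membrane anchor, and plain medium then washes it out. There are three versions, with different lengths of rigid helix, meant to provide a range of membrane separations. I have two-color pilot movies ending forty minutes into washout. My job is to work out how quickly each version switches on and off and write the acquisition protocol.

These movies arise as many tethers gather into patches and later disperse, so their timing depends on geometry as well as drug binding. With longer rigid helices, I should expect faster formation, larger islands, slower dissolution and a higher final level. The local concentration argument, in which the shortest tether holds best, predicts the wrong order. Even the spacer-free version can take about an hour to recover halfway, so the pilots are too short.

First, I will estimate each gap from the dimerizer plus the helices on both anchors, at 0.15 nm per helical residue. That gives my predicted ranking.

Next, I will match expression, dose and perfusion. More protein makes bigger contacts and could pass for a longer helix, while a stronger stimulus mainly makes more contacts.

I will record baseline, induction and several hours of washout, continuing until the slowest version levels off. Before any second dose, I will confirm a return to baseline.

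For segmentation I will use the plasma membrane anchor, since ER structures can resemble puncta. After top-hat filtering, Otsu thresholding and removal of pre-existing intracellular spots, I will extract area fraction, mean size and density. Length should mostly affect size.

Then I will fit formation to A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and washout to A(t) = P + (A_peak − P)exp(−k_off·t). The plateau P must float, because fixing it at baseline would confuse incomplete recovery with slow recovery. Each version gets two half-times, ln2/k, and a residual fraction, (P − A₀)/(A_peak − A₀).

For clean reversal I expect to recommend the shortest version, after checking entry of any protein we need there. Narrow gaps largely exclude STIM1, and MAPPER cannot reveal that because it labels narrow and wide gaps alike.

The trend rests on few lengths with estimated gaps, so I will measure its size myself and describe leftover contacts as persisting only for the time observed.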